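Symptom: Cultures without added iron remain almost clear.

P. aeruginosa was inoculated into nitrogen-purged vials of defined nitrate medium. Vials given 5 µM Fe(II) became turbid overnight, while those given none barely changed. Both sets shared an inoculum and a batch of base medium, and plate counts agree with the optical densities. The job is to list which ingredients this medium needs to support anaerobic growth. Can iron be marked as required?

Yes. This is the expected result of leaving out a required nutrient.

Such cultures mislead when they are used to study iron-starvation transcripts. Nitrate-respiring cells denied iron stall with little induction of PrrF or pvdS, even when their iron content falls. Expression work therefore calls for replete medium plus the Fe(II)-binding protein calprotectin, which lets cells grow and respond.

Here the only question is whether growth needs an ingredient, and omission tests that directly. Calprotectin would blur the answer because it binds other metals too.

Finish the test in the ordinary way:

1. Repeat the paired vials with three independent, washed inocula in acid-washed glass.
2. Calculate doublings as log2(final viable count/starting viable count). A couple of doublings on stored or trace iron is unsurprising.
3. Add anoxic Fe(II) to 5 µM in a stalled vial and confirm that growth resumes.
4. Record iron as required under these conditions.

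Reports on anaerobic iron limitation are mixed, so let the add-back confirm the conclusion for your own strain and medium.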